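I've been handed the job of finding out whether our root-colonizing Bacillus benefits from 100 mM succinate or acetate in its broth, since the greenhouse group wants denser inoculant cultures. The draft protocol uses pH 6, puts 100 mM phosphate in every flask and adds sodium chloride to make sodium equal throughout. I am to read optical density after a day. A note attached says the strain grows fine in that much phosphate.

That note only tells me about phosphate without acid. Together they could suppress growth even where the acid would otherwise help, and I would reject a useful supplement. There is little evidence on how widely this happens, so I need to look in this strain.

I'll set up succinate, acetate and unsupplemented flasks at each of 0, 10, 50 and 100 mM phosphate, from three separate starters, with cell-free blanks and pH readings before and after growth.

The sodium top-up should go. It raises ionic strength, a possible culprit, without equalizing it. Half the sum of each ion's molarity times its charge squared gives about 0.25 M for the succinate, whereas acetate topped up to the same sodium reaches only about 0.17 M. I'll match ionic strength in separate salt-only flasks.

Then I'll divide each blanked reading by its unsupplemented partner at the same phosphate level, and test the acid-by-buffer term in a model of density. If the effects agree, I'll keep the least buffer that holds pH. If they differ, I'll report them separately, check drift and retest with sodium chloride replacing phosphate at equal ionic strength.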